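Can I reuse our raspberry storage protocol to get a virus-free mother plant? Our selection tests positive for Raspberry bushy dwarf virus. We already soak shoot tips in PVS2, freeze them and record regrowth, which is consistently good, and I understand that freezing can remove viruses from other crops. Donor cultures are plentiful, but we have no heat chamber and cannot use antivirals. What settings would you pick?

Your particular virus is not confined to the phloem and can invade tissue very near the meristem. Ordinary exposures can clear phloem-limited viruses, but here the cells your protocol saves are probably infected.

With freezing as your only tool, I would stretch the PVS2 treatment until shoot regrowth after thawing is down to roughly 3–5%. How you reach that loss matters. Underprotecting tips with a quick dip kills them without a likely cure, and mild overexposure is unlikely to help either. Keep the liquid nitrogen step, since PVS2 should not be expected to work by itself.

This is an extrapolation from limited potato work and may fail in raspberry. Potato's starting point is 135 minutes at 22°C, but find your own by extending exposure, using 15-minute increments near the collapse. Disregard callus and tips that merely stay green.

Multiply regrowth by a cautious guess at the clean fraction to get y, then freeze at least ln(0.05)/ln(1−y) tips. Guessing 3% and one quarter means about 400. Trust only plants negative by RT-qPCR at three months and following three further months in the greenhouse.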